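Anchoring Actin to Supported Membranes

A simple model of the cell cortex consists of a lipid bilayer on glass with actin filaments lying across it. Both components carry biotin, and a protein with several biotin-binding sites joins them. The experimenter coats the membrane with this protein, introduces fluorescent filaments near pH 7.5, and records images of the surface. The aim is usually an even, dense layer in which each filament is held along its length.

The loading buffer must let filaments reach the linker. Although salt is often added to reduce nonspecific adsorption, it also alters the approach of negatively charged actin, which must precede biotin binding.

Avidin, with a pI near 10, attracts actin and gives dense coverage within minutes at 50 mM KCl. At 1 M, expect a nearly bare surface. Native streptavidin, with a pI near 5, repels actin and requires 0.5–1 M. Neutravidin, with a pI near 6.3, works at either extreme.

Having matched salt to linker, apply 10–100 nM actin in ten-minute rounds until density plateaus, then rinse with five to ten chamber volumes of loading buffer. If filaments hover above vacant membrane, correct the salt before supplying more, lowering it for avidin and raising it for streptavidin.

Specificity requires its own test with blocked linker or unbiotinylated filaments. Heavy retention in that control calls for neutravidin. These rules derive from largely qualitative observations, so check other pH values, charged lipids or intermediate salt with a short salt series and matching controls.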